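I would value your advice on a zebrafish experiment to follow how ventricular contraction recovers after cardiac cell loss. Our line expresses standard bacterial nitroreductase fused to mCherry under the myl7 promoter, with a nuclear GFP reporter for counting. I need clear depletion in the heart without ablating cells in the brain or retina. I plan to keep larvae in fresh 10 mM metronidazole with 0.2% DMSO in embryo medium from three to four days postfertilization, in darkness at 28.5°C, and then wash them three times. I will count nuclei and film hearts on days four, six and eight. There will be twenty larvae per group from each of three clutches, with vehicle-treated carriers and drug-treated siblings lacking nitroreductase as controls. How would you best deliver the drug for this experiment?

Metronidazole in the water will reach the brain and retina as well as the heart, but it becomes a potent toxin only where it is reduced. In your line, myl7 confines nitroreductase to cardiomyocytes, and the toxic products act largely within the cells that make them. The selectivity therefore comes from the transgene. Injecting near the heart would add little, since this small molecule would diffuse away, and a pericardial puncture could disturb the very contraction you want to follow.

Will a bath deliver enough? Standard nitroreductase is fairly inefficient and needs sustained millimolar exposure, so 10 mM for a day is an appropriate regimen at an age when larvae readily absorb the drug. Fresh solution and darkness protect against degradation. That concentration is not far below the range where general toxicity becomes troublesome, but the exposure is short, and your treated siblings without the enzyme will reveal effects of the drug itself. The vehicle-treated carriers cover the DMSO and the transgene. Severe heart failure could harm other tissues secondarily, although larvae this small obtain much of their oxygen by diffusion, and another delivery route would not remove that risk.

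As for recognising depletion, mCherry can linger in debris, and its overall brightness would be a poor guide to cell number. You are counting GFP nuclei instead, against controls of the same age imaged on the same schedule, so bleaching and normal changes in expression should not pass for cell loss. Some cells may continue dying after washout, which means day four need not be the lowest point, but days six and eight will show the broader course. Three clutches will show whether the response is repeatable.

I would deliver it by whole-larva immersion, with the dose, timing and three washes you describe. I am confident that direct ablation will be confined to the heart, and somewhat less sure how deep the depletion will be in your particular line, which your counts will establish.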